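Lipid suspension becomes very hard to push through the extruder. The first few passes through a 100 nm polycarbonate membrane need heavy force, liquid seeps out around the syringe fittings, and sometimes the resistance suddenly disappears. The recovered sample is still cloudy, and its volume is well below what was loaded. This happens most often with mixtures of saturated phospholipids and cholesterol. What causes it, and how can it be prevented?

The likeliest cause is extruding below the lipids' transition temperature. Stiff, gel-phase bilayers block the pores, so pressure forces liquid past the fittings. The sudden release is usually the membrane tearing, which lets large, cloudy vesicles through.

1. Fix the temperature first. Hydrate and extrude at least 10 °C above the highest lipid transition, about 55 °C for DPPC or 65 °C for DSPC. Let the loaded extruder equilibrate for ten minutes, since the syringes lag behind the block.
2. Reduce the load on the membrane. Dilute to 5 to 10 mg/mL, freeze and thaw five times, and extrude through 400 and 200 nm before making 11 to 21 slow passes at 100 nm.
3. Suspect cholesterol crystals if it still clogs when hot. Keep cholesterol at or below about 40 mol%, dissolve everything fully, and dry the film thoroughly under vacuum.
4. Check the assembly by passing warm buffer through first, which also fills the dead volume. Leaks with buffer alone point to loose fittings, worn seals or a misplaced membrane.

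After any sudden drop in resistance, replace the membrane and repeat those passes. A good preparation looks translucent and typically measures 110 to 140 nm by DLS. If yours remains stubborn, use a jacketed, gas-driven extruder or ethanol injection into hot buffer.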